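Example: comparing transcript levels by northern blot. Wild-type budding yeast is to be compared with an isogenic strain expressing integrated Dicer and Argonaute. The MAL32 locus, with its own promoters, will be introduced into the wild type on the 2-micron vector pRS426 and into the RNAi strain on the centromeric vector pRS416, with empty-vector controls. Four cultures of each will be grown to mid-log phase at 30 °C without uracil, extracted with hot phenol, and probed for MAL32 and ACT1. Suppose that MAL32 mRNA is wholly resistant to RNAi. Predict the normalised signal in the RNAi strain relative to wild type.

If the mRNA resists RNAi, my first thought is a ratio of one, but that requires everything else to treat MAL32 equally in both strains. Hot phenol should recover the same transcript equally well from each, the probes see identical sequences, and I have no reason to expect Dicer and Argonaute to shift ACT1 appreciably.

The vectors do more than carry the gene, though. They both provide URA3, but centromeric pRS416 sits at about one to a few copies per cell, whereas 2-micron pRS426 sits at roughly twenty or more. Growth without uracil selects for keeping a plasmid without equalising those numbers. ACT1 is chromosomal, so it corrects for RNA loading and leaves the dosage difference intact. Empty vectors can't reveal it either, because they carry no MAL32.

Next I consider the medium. Glucose, if that is the sugar, represses MAL32, so I would be measuring weak basal transcription in both strains. Any chromosomal MAL32 adds to both signals, and limiting regulators could make expression less than proportional to copy number. Could that bring the ratio back to one? The plasmids would have to contribute almost nothing, or output would have to saturate at the lowest dose, and neither seems likely. With twenty plasmid copies against one or two, plus one chromosomal copy each, I get two or three templates against twenty-one.

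I therefore predict a much lower normalised signal in the RNAi strain, roughly a tenth of wild type and plausibly anywhere from a twentieth to a third, with no silencing at all. It would look like efficient knockdown while reflecting gene dosage. To test RNAi, I would put the same vector into both strains and measure plasmid copy number in those cultures by qPCR or Southern blot. A resistant mRNA should then give a ratio near one per gene copy.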